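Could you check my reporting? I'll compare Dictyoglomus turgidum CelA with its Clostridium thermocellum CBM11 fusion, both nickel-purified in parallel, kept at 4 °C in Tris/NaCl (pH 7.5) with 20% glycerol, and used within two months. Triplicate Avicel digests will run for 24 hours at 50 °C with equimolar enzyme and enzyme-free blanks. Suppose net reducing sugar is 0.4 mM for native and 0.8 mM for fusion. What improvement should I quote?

The obvious reading is 0.8 divided by 0.4, so the fusion releases twice as much reducing sugar. Blanks are already subtracted, and equimolar loading allows for the fusion's extra mass.

Could two months in the fridge distort that? The preparations would have to lose activity at quite different rates. Both domains come from thermophiles, though, and near-neutral buffer with 20% glycerol at 4 °C is gentle storage for such proteins. They were also purified together, so their ages match. The most plausible selective damage is clipping of the fusion's linker, which would make it behave more like native CelA and shrink the gain. To manufacture a doubling, the native enzyme would have to lose about half its activity while the same catalytic domain survived in the fusion, and there is little reason to expect that.

So the simple reading holds. Quote a twofold improvement, or a 100% increase, in reducing sugar released from Avicel after 24 hours at 50 °C at equimolar enzyme, with the spread from your triplicates.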